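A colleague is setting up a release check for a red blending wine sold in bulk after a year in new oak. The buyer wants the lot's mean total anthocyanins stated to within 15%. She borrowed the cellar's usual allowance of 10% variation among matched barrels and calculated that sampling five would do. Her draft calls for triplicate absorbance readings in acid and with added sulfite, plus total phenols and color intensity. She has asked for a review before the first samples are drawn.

The arithmetic is correct, but the 10% allowance is unsafe for this assay. It estimates anthocyanins by taking scaled sulfite-resistant color away from total pigment color. When roughly half the pigment is polymeric, the difference is small and sensitive to both readings. After a year, its between-barrel coefficient of variation (CV) can reach 30–50% within one cooperage, about ten times that of phenols or color intensity. At 37%, five barrels give about ±46%.

I recommend these revisions.

1. Begin with a pilot on individual barrels of release age, splitting each sample between the current assay and either HPLC or the pH-differential assay. The alternatives can give CVs of 3–10%, which would rescue the five-barrel plan if the buyer accepts the assay. Why they come out lower is unknown, and both ranges rest on limited evidence, so check them in this wine.
2. Calculate a separate CV for every measure. Subtract assay CV²/m from observed CV², where m is the number of replicates, to obtain barrel CV². Expect noise in triplicate means to explain very little of a spread this large.
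3. Let the most variable required measure set the count. Find the smallest n satisfying n ≥ (t × CV/d)², where d is the desired 95% half-width and t has n − 1 degrees of freedom. For a large lot at 37%, ±15% requires about 26 barrels. Phenols and color need only three or four.
4. If the contract requires detecting a 15% departure from specification, use n = (2.8 × CV/d)². That means about 48 barrels for 80% power at 5% significance, or twice as many per lot to compare two lots.
5. If this remains too costly, negotiate a wider interval, or a specification based on color intensity or polymeric pigments if either meets the buyer's need.
6. At release, recompute the CV from the individual barrel means and put the achieved interval on the certificate.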